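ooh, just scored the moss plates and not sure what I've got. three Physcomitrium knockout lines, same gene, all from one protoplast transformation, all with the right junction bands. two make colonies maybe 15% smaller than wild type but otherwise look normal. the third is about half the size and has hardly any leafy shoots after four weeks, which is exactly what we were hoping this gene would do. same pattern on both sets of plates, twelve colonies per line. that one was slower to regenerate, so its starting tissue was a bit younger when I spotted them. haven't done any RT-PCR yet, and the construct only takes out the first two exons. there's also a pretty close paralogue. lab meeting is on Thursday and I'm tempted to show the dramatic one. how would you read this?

My bet is that the two mild lines show the real knockout phenotype and the third has something extra. The main suspect is polyploidy, since protoplasts can fuse during PEG transformation, and diploids can grow poorly and make fewer leafy shoots. Next come multiple construct copies or an unrelated mutation. Younger starting tissue could contribute, though I doubt it explains so few shoots at four weeks.

The hopeful reading, that only the third is a true null, is less likely but still open. The others could make a truncated product or retain a wild-type copy, which junction bands don't exclude.

Before Thursday, I'd PCR all three for the deleted exons and, if possible, check ploidy by flow cytometry against wild type. Then do RT-PCR downstream of the deletion and check construct copy number by qPCR. Check that the paralogue is intact too, since an accidental double hit could look like this. Meanwhile, subculture everything in parallel twice and respot from equal amounts of week-old protonema.

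Show all three at lab meeting, as a possible mild growth defect with one severe outlier under investigation. If the mild lines prove to be clean nulls, the double knockout with the paralogue is your next experiment. If the third checks out, see whether restoring the gene rescues it before building on it.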